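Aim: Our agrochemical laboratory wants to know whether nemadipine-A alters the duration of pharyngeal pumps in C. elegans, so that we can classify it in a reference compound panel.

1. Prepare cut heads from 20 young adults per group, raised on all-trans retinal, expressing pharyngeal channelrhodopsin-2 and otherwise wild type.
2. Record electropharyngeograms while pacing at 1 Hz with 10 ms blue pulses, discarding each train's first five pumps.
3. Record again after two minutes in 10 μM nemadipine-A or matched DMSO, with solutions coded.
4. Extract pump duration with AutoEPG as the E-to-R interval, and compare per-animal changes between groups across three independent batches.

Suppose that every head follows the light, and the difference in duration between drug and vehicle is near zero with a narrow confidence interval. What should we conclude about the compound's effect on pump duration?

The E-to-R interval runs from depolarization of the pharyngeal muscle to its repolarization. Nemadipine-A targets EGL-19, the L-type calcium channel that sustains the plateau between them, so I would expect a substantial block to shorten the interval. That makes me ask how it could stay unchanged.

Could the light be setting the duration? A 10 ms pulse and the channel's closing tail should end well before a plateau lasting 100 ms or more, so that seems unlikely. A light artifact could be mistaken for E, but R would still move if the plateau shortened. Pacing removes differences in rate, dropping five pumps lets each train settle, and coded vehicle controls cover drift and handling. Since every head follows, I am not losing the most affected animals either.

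But which muscle's repolarization does R record? It comes from the corpus. The terminal bulb repolarizes afterward, producing a separate, much smaller r spike, so the interval stops while the back of the pharynx is still contracting. The drug could move that later event in either direction without shifting R, and a narrow confidence interval around E-to-R would tell me nothing about it.

The supported reading is that corpus timing is unchanged after two minutes at this dose, with the duration of the whole pump still unmeasured. Laboratories disagree about this compound's effect, so I would treat prolonged bulb contraction as a possibility to test here. Before making a panel entry, I would rescore the coded recordings by hand, looking for a small recurring deflection after R with the same polarity, and compare the change in E-to-r between drug and vehicle. I would search all the way to the next pump so that delayed spikes are kept. If too few traces show a clear r, I would film grinder movement in paced animals instead.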